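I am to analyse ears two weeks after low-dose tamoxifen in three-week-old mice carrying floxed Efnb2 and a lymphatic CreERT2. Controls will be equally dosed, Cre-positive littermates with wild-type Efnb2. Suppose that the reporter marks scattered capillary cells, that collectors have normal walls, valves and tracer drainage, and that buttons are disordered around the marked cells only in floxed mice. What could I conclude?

Cre or tamoxifen toxicity won't explain it, since the controls get both.

I would be assigning a local cause in vessels that depend on others for their outflow. That can mislead, because damaged collectors can disorganize even unrecombined capillaries within two weeks, probably by hindering drainage. This is why deletion throughout the lymphatics can't establish cell autonomy.

But that route needs a failing collector, and these would be intact and draining. I could therefore read the result in the ordinary way, as evidence that capillary cells need Efnb2 locally. I'll compare button length, spacing and orientation in marked cells between genotypes, summarise per mouse, and report a local requirement.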